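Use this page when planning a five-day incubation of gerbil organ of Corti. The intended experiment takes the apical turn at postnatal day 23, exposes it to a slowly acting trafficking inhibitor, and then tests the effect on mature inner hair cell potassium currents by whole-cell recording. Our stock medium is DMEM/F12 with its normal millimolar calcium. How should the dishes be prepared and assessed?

1. Buffer the medium to about 40 µM calcium with 2.2 mM HEDTA. In stock medium, fast BK current vanishes by about day 5 even without an inhibitor. Low calcium keeps it longer, though it may disturb adhesion and synaptic release.
2. Add 10 mM HEPES, 7% serum and 10 µg/ml ampicillin. Use 100–150 µl per collagen-coated coverslip at 37 °C, which supports recordable cells.
3. Prepare inhibitor-free dishes in both media and record them on the same culture day. These separate the effects of inhibitor and medium. Include acute tissue to define maturity.
4. Quantify BK current 0.7 ms into a step to about −25 mV. Later readings include a large, slow current that survives in regressed cells.
5. Step negative from −64 mV to check for immature I_K1. Limited evidence suggests that it can return, and low calcium is not known to prevent this.

Interpret the inhibitor's effect as one on mature cells only if the low-calcium controls still resemble acute tissue. Otherwise, shorten the incubation.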